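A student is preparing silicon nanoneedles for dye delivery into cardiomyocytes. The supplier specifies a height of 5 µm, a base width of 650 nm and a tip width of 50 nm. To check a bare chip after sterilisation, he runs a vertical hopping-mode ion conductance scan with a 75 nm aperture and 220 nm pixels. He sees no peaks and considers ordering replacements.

**1. The usual reasoning predicts broadened, full-height peaks, but what does it wrongly assume?**
It assumes every surface stops the pipette. Nearly parallel walls obstruct so little current that the setpoint may be reached only near the substrate.

**2. Did sterilisation destroy the needles?**
This scan cannot tell, because sharp, intact needles can also look flat.

**3. What should he do next?**
He should angle the pipette and hopping axis about 33° above the chip, so the walls obstruct current, with hops exceeding 5/sin 33°, or 9.2 µm. Evidence is sparse, so he should try a verified array first.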